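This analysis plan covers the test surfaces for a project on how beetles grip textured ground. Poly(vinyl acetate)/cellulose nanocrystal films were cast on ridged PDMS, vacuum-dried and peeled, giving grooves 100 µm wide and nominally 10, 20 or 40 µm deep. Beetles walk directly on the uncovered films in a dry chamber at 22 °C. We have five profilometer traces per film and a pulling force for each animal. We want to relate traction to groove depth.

The depth variable will be the profilometer reading from each peeled film.

Such readings become misleading when this composite is subsequently soaked and thermally bonded to a cover. The softened grooves then lose much of their depth, and the dried film needs pressing on its mold beforehand to hold its shape. Our surfaces stay uncovered, dry and at room temperature, so the beetles meet the same geometry that the stylus measured. Ordinary casting and peeling is appropriate and gives the most faithful depth. Pressing would only make the grooves somewhat shallower.

Each trace will be leveled against the flat lands between grooves. Depth will be taken from land to groove floor and averaged over the five traces, with the standard deviation reported for each film. We will confirm that the stylus tip reaches the floor.

Pulling force will be regressed on measured depth, with body mass as a covariate and film as a random effect. We will inspect residuals for curvature and report the slope with its 95% confidence interval.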